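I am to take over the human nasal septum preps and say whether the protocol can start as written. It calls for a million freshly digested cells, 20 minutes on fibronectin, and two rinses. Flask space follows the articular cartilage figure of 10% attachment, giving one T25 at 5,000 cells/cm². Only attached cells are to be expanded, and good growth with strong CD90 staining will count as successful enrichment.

Both the forecast and the pass mark assume that this step is selective in a material other than the one our number came from. But the share that any surface captures depends on the mixture poured over it. And if I examine only what I keep, I will credit the separation with qualities that the starting mixture might have shown anyway.

Here a joint figure is standing in for the nose, and it could be fivefold too low. Roughly 55% of fresh septal cells can stick in that time. After culture, attached, unattached and unsorted cells can all grow similarly and stain strongly for CD90. I would run short of flasks and still record a success.

That evidence comes from one laboratory, and results elsewhere are mixed, so my first digests must serve as calibration. I'll allow for 350,000–700,000 attached cells, which needs up to 140 cm², or two T75s. I'll estimate yield as input minus everything rinsed off, with microscope counts as well, since lost cells would be scored as attached.

The pass mark must change too. Attached cells have no demonstrated edge over unsorted ones in matrix, while collagen expression and the multipotency of unattached cells are disputed. For several donors, I'll carry all three populations to the same passage and compare three-dimensional matrix, collagens I and II, and three-lineage differentiation.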